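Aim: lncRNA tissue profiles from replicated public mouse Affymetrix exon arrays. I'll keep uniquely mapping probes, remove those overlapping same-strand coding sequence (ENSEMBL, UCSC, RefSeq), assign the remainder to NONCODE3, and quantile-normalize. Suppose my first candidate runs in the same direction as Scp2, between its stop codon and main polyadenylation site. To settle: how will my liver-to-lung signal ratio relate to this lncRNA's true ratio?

The stretch between Scp2's stop codon and its main polyadenylation site is its 3′ untranslated region, so your candidate's sequence is also present in mature Scp2 mRNA. Your filter removes only coding sequence and will retain these probes. They map uniquely because both transcripts come from one locus, and strand specificity cannot help because both run in the same direction. Replicates would agree well, and quantile normalization would leave the problem intact.

Each probe therefore reports the sum of the two RNAs. For that to approximate the lncRNA, it would have to greatly outnumber the mRNA in both tissues. This is very unlikely, since Scp2 is abundant, especially in liver, whereas most lncRNAs are scarce. The NONCODE entry could even be a fragment of the mRNA.

Your ratio will essentially be Scp2's liver-to-lung ratio, probably showing strong liver enrichment, and will say almost nothing about the lncRNA's true ratio. Refilter against complete same-strand mRNA exons, including untranslated regions, and mark this candidate as unmeasurable if no probes survive. Comparing its signal with Scp2 coding probes should confirm that they track together. Measuring it separately would require evidence of a distinct transcript, such as a northern blot or capped 5′-end mapping.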